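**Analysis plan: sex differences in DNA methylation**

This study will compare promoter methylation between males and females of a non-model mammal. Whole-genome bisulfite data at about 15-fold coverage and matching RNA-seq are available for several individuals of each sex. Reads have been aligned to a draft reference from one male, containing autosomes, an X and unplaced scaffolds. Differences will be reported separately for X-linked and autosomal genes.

**Linkage assignment.** Chromosome labels will be verified first, because the donor's Y may have been incorporated into other chromosomes. Its genes would then be reported as X-linked or autosomal sex differences. Whole-chromosome averages would conceal such blocks.

We will extract depth before applying any coverage filter, since requiring data from both sexes removes male-only sequence. Each individual will be scaled to its autosomal depth. Windows on all chromosomes, and scaffolds with more than 40 CpG cytosines, will receive the score S = 1 − (mean female depth / mean male depth).

**Classification.** Provisional classes will be X-specific below −0.5, autosomal or pseudoautosomal from −0.5 to 0.5, and candidate Y above 0.7. Other values will remain unassigned. Thresholds will be tuned against the score histogram and Sry, located by homology.

**Confirmation.** Candidates must show coverage in all males, much less in all females, and a male-specific PCR product.

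**Comparison.** Misplaced blocks and their genes will be removed before testing methylation or expression. Some true Y will escape the threshold, so remaining male-only signals will also receive PCR checks.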